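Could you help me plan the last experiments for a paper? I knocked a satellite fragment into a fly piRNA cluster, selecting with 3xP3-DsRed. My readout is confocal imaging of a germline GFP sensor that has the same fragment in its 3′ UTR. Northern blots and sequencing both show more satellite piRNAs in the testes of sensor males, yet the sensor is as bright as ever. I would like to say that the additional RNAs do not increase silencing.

A band or a read arises whenever a small RNA is present, whether or not it can silence anything. Your extra RNAs come from a cluster that also contains the strong 3xP3 promoter, which might change their production or routing and leave them inactive. Further imaging cannot exclude that. Such masking rests on one construct and its mechanism is untested, so check it directly.

First, remove DsRed. If it has flanking loxP sites, cross to Cre, keep chromosomes that have lost eye fluorescence, and cross Cre away. Otherwise, edit it out or rebuild. Verify marker loss and fragment retention by PCR.

Next, image parental, marked and excised lines in one background, and base your claim on the excised line. Sequence their testis small RNAs, including those of the host cluster. An unmarked empty insertion controls for disturbing that cluster.

Finally, boost the native satellite's RNAs. Kipferl knockout counts only if replicated sequencing shows a rise in your sensor males' testes, and its effects on other repeats make it supporting evidence.

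If the sensor dims only after excision and the native boost agrees, DsRed probably masked silencing. If it stays bright despite elevated RNAs, limit your negative claim to that dose and sensor.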